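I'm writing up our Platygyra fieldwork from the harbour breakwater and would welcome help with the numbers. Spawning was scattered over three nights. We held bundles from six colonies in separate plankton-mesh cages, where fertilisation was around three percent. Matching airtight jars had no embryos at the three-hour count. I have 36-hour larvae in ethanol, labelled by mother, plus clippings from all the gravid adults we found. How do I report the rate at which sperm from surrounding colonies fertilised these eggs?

Send those larvae and clippings for genotyping before you quote a rate. Platygyra can self, and with such scattered spawning, the sperm in each colony's own bundles may have been all its eggs encountered. Cage minus jar could overstate outcrossing by the full three percent.

Your jars cannot settle this, because selfing can be nearly absent at three hours and appreciable by six. Little is known about how common that delay is, so score both times next season.

Use several hundred filtered SNPs. Run CERVUS and COLONY with selfing enabled, each mother listed as a possible sire, and allowance for typing errors and unsampled sires. Check assigned sires against your spawning log. A selfed larva should have only its mother's alleles and remain heterozygous at about half the loci where she is. A clone keeps nearly all that heterozygosity, and an outcrossed larva has alleles from elsewhere.

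Then multiply each cage's fertilisation by its outcrossed share. If you find no outcrossing among n larvae, give roughly 3/n as that share's 95% upper limit, noting that having only six mothers makes it optimistic.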